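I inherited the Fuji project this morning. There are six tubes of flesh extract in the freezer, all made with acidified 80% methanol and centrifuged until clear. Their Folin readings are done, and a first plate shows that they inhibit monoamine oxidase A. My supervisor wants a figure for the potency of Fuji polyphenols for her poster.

The obvious move is to plot inhibition against gallic acid equivalents and quote the midpoint. But thaumatin-like protein can survive this extraction, and apple's protein fraction inhibits the enzyme too, so I could be miscrediting its activity.

The evidence is limited to one cultivar, so I'll look for myself. I'll run 20–35 mg of flesh's worth on reducing SDS-PAGE and check for a Coomassie band around 33 kDa. If it's there, I'll separate by non-denaturing gel filtration, keeping the late-eluting polyphenols. Then I'll assay protein and polyphenols separately against buffer blanks. Her figure will come from the band-free pools, using fresh Folin readings.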